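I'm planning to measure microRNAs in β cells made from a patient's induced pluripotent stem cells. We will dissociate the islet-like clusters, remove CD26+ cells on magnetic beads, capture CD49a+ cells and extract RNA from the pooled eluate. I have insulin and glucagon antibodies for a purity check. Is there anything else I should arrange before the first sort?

Order a somatostatin antibody. In one human embryonic stem cell line and protocol, this sort can retain δ cells at roughly a sixth of the captured fraction. Your panel would leave them unidentified, and you would credit their microRNAs to β cells. Results differ between labs, so test your patient line directly. Before extracting RNA, stain unsorted and captured cells for insulin, somatostatin and nuclei, then count somatostatin-only cells among several hundred nuclei. If there are enough to affect your profile, report their share and call the sample β-enriched.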